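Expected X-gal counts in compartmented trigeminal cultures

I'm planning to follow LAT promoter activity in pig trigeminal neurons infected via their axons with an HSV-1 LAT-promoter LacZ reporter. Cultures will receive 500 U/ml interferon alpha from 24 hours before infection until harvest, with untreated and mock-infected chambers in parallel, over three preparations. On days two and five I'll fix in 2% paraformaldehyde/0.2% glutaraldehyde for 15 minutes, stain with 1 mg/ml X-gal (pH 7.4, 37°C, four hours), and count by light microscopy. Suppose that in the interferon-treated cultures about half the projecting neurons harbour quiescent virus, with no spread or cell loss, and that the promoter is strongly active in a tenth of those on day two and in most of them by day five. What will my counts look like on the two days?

Let's picture 100 projecting neurons in an interferon-treated chamber. About 50 carry quiescent virus, and with no spread or cell loss, that pool stays fixed. X-gal marks those that have made enough beta-galactosidase, so on day two we have about five candidates, and on day five most of the 50.

Could the neurons' own enzyme add blue cells as the cultures age? The endogenous enzyme is lysosomal and works best at acidic pH, whereas we are staining at pH 7.4 for only four hours, which favours the bacterial reporter. To mimic the rise, background would have to appear in dozens of our 100 neurons within three days. That is unlikely, and the mock chambers would show it. The brief fixation should also preserve ample reporter activity.

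We might also ask whether any promoter would give the same rise as the stable enzyme accumulates. Lytic promoters are largely silenced on quiescent genomes, however, and leftover enzyme from an early burst would give early staining that persists or fades. It would not readily turn a large negative population blue by day five. Enzyme stability means that colour reflects recent as well as current activity, but with activity rising, that changes our counts little.

So we should expect roughly 5% of projecting neurons to be blue on day two and roughly 30–45% on day five, approaching a ceiling of about 50%. They should appear as individual blue cell bodies without spreading foci, and mocks should be essentially blank. The percentages will be lower if we divide by all inner-chamber neurons, since many never reach the inoculum. The rise reflects the LAT promoter switching on in neurons that were already infected, so the day-two count will underestimate the quiescent pool about tenfold.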